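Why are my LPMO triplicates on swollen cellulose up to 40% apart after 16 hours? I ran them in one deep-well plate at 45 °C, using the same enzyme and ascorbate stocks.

My best bet is that the wells received different amounts of cellulose. Swollen cellulose clumps and settles, and because binding protects an LPMO from inactivation, small loading differences can grow over 16 hours. Homogenize the stock until it pipettes smoothly, keep it stirring and dispense with wide-bore tips. Ideally, make one master mix of substrate, buffer and enzyme, let it bind for 30 minutes, then divide it and start each well with fresh ascorbate.

Next I would suspect the plate. Overnight at 45 °C, an imperfect seal lets wells evaporate unevenly, especially at the edges. Check whether the high values came from outer wells or those with less liquid left. Use a heat seal or tight mat, put samples in the inner wells and fill the surrounding ones with water. Keep to about 300 to 500 µL in a 2 mL well, and shake fast enough to keep the solids suspended, typically 800 to 1000 rpm on a small-orbit shaker.

The third possibility is that the enzyme dies at different times. Trace copper changes how quickly ascorbate generates peroxide, so a late endpoint can mostly reflect enzyme survival. Use a new plate, desalt the enzyme after copper loading, and try 37 °C or less ascorbate.

To separate these, run six replicates and sample at 1, 4 and 16 hours, filtering immediately to stop product release. Scatter from the first hour points to dispensing, late scatter with volume loss points to evaporation, and different plateaus at unchanged volume point to inactivation. Inject one sample three times across the analytical run as well, since detector drift, particularly in HPAEC-PAD, can mimic poor replication.

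If the plate still gives more than about 10 to 15% spread, move to 2 mL screw-cap tubes in a thermomixer with a heated lid.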